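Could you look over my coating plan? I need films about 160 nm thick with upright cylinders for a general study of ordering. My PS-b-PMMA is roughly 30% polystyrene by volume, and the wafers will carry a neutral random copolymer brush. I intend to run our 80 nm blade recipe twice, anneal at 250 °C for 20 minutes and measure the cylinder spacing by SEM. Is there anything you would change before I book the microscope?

Yes, put the whole thickness down in one pass. With polystyrene in the minority you have inverse cylinders, which stand vertically in a single coat and lie flat when the film is built from two. They will still be flat after your 20 minutes at 250 °C. The two coats perhaps begin ordering separately and keep that orientation as they merge.

Start with 1–3 wt% polymer in toluene, a gap of about 50 µm and a blade speed of 15–35 mm/s. On spare wafers, tune concentration and speed until one pass dries to 160 nm. Then coat the brushed wafers and anneal as planned. Cleave one and check the orientation through its depth before measuring spacings from above.

Be careful about borrowing a recipe from colleagues who work with PMMA cylinders. They need two 80 nm coats for vertical order at this thickness, since one thick coat leaves their cylinders randomly oriented. For your polymer, specify a single 160 nm coat and use it for every sample.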